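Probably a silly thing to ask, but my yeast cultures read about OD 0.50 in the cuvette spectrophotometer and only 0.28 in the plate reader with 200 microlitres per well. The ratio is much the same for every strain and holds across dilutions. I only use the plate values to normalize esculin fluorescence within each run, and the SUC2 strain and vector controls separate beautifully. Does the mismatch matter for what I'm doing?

No, the mismatch doesn't matter for what you're doing. A constant factor rescales every fluorescence per OD value equally, so it cancels when you compare strains within a run.

The difference is mostly path length. A cuvette gives you 1 cm, whereas 200 microlitres in a standard 96-well plate is roughly 0.6 cm deep, so your ratio of 0.56 is about what I'd expect. Yeast OD also measures scattered light, which each instrument collects a little differently. Since the ratio holds across strains and dilutions, you've already done the check that matters.

Carry on as you are, keeping the volume constant and subtracting a buffer blank. If you ever need a cuvette equivalent, say to follow a protocol's harvest density, multiply the blanked plate reading by about 1.8.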